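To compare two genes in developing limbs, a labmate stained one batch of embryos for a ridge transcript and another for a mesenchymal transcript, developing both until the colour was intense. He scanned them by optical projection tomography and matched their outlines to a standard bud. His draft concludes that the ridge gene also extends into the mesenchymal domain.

These scans record anatomy through autofluorescence, and dark precipitate blocks it. An intensely stained ridge therefore loses its landmarks. Its signal then maps into the underlying mesenchyme, even though one might predict an outward shift and a gap. The reported extension is probably this artefact. He should repeat the ridge probe with fluorescent tyramide detection, which can reduce the overlap. Even that map cannot reliably tell adjoining layers apart, so he should withhold the conclusion unless sections show the transcript below the epithelium.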